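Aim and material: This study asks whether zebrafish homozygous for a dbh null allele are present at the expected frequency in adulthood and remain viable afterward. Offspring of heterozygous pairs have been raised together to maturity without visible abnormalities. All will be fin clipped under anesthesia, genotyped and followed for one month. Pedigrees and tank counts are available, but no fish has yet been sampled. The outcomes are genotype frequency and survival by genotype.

Sampling requirement: Buffered tricaine will be fixed at 0.08 mg/ml from the first animal onward, using 2 ml of 4 mg/ml stock per 100 ml of final bath. Homozygous adults survive this concentration but often die after the conventional 0.16 mg/ml, which would create the very survival deficit under investigation. Fish will be clipped singly once unresponsive and still ventilating regularly. Slow induction will not justify a stronger bath, and fish that stay responsive will recover unclipped pending veterinary advice.

Genotype frequency: Dead animals will be genotyped and counted with the living. For N fish, the homozygote count will be compared with N/4, with a standard deviation of √(3N/16). Counting survivors alone could make handling losses resemble developmental lethality.

Survival: Observations will cover recovery, later the same day and the next morning, then continue daily. Because no dose-response curve supports the chosen concentration, recovery times and early deaths will be tabulated by genotype. A cluster of homozygote deaths after clipping will be flagged as probably procedural. Matings will be postponed during follow-up, since homozygotes sometimes die during or soon after them.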